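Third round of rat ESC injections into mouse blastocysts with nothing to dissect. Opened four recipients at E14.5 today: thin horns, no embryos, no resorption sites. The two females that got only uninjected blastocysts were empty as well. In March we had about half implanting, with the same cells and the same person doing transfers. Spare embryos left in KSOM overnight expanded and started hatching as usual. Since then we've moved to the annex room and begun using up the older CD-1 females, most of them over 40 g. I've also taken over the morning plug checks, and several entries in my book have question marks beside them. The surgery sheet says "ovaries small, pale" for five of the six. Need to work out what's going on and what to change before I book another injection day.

My best bet is that the recipients weren't pseudopregnant. Uninjected embryos failed too, the spares hatched, and no resorptions suggests nothing implanted. Small, pale ovaries mean no fresh corpora lutea. Old, heavy females cycle poorly, and my doubtful plugs probably weren't plugs.

I'll go back to CD-1s aged 8 to 12 weeks and about 25 to 35 g, pairing only those in proestrus or oestrus. I'll check plugs early with a probe, get a second opinion for a week, and count any question mark as a no. At transfer, 2.5 days after the plug, I'll require visible corpora lutea and have spare females ready.

The annex is my next suspect, since light at night or noise can disrupt cycling. I'll leave a light and temperature logger there, give new animals two weeks to settle, and check each vasectomised male's plug record.

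Before booking injections, I'll transfer uninjected blastocysts into three or four young, definitely plugged females and count sites at E7.5. If about half implant, I'm back in business. If young females also plug poorly or lack corpora lutea, I'll house recipients in the old room. If the ovaries look good but the horns are empty, I'll check day counting, transfer medium and pipette loading.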